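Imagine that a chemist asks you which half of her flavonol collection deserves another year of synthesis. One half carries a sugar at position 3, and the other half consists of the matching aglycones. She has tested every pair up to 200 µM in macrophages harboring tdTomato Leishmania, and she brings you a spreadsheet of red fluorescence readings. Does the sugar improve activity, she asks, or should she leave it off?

Before comparing the pairs, notice that removing the sugar may change the measurement itself. At tens of micromolar, flavonol aglycones can make macrophage cultures glow in the red channel, and rinsing or subtracting blanks may not cure it. The reader reports that glow as surviving parasites. A 3-glycoside such as rutin can escape the problem, so she could spend a year pursuing sugars that merely make the wells darker.

Ask her for stained slides of both series. Count amastigotes in 200–500 macrophages per culture, and multiply the percentage infected by the average burden per infected cell. Express that as percent reduction from vehicle, fit the IC50s, and compare those. Include macrophage CC50 divided by IC50, since harming the host can look like potency.

Can she keep any of the spreadsheet? She can keep doses where washed, treated, uninfected cells look like vehicle and infected wells show no upward trend. Check the glycosides too, because the role of the free 3-hydroxyl is still a hypothesis resting on few compounds.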